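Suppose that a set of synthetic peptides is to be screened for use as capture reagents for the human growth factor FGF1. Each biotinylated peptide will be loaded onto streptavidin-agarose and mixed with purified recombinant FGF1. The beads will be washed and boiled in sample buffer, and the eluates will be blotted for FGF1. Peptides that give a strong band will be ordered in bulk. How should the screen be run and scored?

A quick reading could credit an inactive peptide with capturing FGF1. Recombinant FGF1 binds strongly to streptavidin-agarose itself, and boiling releases that protein along with any held by the peptide.

1. Incubate FGF1 with empty resin first, using the intended dose, bead volume and washes. This measures what a band can contain without any peptide.
2. Blot the eluate beside known input fractions and a few peptide pull-downs. This shows whether background is a small or large share of recovery.
3. Keep FGF1 as the target. Its relative FGF2 can substitute in some receptor assays, but cannot identify an FGF1 capture reagent.
4. If empty resin rivals the peptide beads, try different blocking, washes or supports. These are unproven fixes, so repeat the comparison after each change.
5. Once background is far below the best candidates, screen at equal peptide loading and subtract the empty-resin signal. Order only peptides that stand well above it, since small differences between large signals are unreliable.

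A colleague asks, "Is it the streptavidin or the agarose that holds it, and would that change the procedure?"

The cause remains an open question. Empty resin contains both components, so the control is valid either way. Run it on every support you consider, and screen on one that passes.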